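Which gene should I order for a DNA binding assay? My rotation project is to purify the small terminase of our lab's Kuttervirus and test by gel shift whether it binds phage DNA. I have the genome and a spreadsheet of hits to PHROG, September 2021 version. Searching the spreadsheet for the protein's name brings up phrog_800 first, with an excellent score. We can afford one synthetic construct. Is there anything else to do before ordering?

Every protein assigned to a database family inherits one shared name, so a naming mistake comes back with excellent scores in genome after genome. That probably happened with phrog_800. In Kuttervirus it matches deoxynucleoside kinase structures and is followed by genes for thymidylate synthase and other nucleotide enzymes, while the usual terminase pair lies far away. You could spend your rotation doing gel shifts on a kinase.

Find your large terminase gene and look for a second small subunit candidate beside it. Run profiles of both candidates against pdb70. Consider hits with probability over 80% and E-value under 1e-3, provided they cover more than a small domain. Then read the genes around each, and check that close relatives share the layout. Their matching labels are no extra evidence.

If you find the duplicate, the nucleotide neighbors and the kinase match, order the gene beside the large subunit. Rename the other "putative deoxynucleoside kinase", noting its previous label, release and your reasons. Only an enzyme assay would confirm that activity. If the clues conflict, treat its function as unresolved before spending money.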